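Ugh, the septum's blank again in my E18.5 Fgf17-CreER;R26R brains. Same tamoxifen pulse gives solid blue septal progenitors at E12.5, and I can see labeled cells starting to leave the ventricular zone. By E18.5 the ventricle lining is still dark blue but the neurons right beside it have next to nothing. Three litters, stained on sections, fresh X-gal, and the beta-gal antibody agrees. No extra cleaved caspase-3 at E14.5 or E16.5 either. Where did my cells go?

They're most likely still there, with beta-gal falling below detection as they differentiate. Your blue progenitors show that recombination worked, but R26R seems to miss some neurons in this lineage, and both stains depend on the same protein. Results vary between labs, and it labels neurons well with other drivers, so check before concluding. Alternatively, they migrated away, or your pulse marked progenitors that mostly remain at the lining.

- Repeat the pulse with Tau-lox-STOP-lox-mGFP-IRES-nlacZ and compare matched E18.5 sections. Keep R26R for progenitors, which Tau misses. Labeled septal neurons would implicate R26R. Ai14 is another option, though it also recombines more readily.
- For a quicker answer, microdissect the pale septum, strictly avoiding the lining, and PCR for the recombined allele.
- If that's negative, follow serial sections at E14.5 and E16.5 through the diagonal band, olfactory bulb and cortical marginal zone. EdU at E12.5 will show whether the pale neurons were born after the progenitors were labeled.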